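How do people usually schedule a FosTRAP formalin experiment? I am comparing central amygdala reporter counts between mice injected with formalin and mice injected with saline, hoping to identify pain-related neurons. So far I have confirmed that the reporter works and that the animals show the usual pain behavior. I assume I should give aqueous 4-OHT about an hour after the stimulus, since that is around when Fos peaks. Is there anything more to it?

Yes. Time the dose for the clearest separation from your saline control, which usually points to about five hours.

The central amygdala reacts to the injection procedure as well as to what is in the syringe. That reaction is short, but it leaves CreER behind, and 4-OHT given early converts it into a permanent label. You get inflated controls and a formalin population containing bystanders you cannot pick out. Formalin keeps the region active long after visible pain behavior ends, so you can afford to let the procedural signal decay. Two hours tends to leave some of it, whereas five should bring saline near unstimulated levels.

The best delay has not been pinned down. To check yours, dose separate formalin and saline groups at two and five hours, and use mice receiving nothing but 4-OHT as the floor. Choose the interval that puts saline near that floor and keeps formalin high, regardless of which gives the most cells.

Late dosing can miss purely acute responders, so shorten the wait if you need those.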